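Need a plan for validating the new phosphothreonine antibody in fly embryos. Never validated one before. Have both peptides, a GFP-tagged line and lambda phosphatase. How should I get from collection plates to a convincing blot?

Aim to show that the band is your protein, needs phosphate and depends on that threonine.

1. Collect tagged and untagged embryos on yeasted juice plates at the relevant stage. Dechorionate in 50% bleach for two minutes, rinse well and snap-freeze.
2. Crush some directly in hot Laemmli and load 10 to 20 embryos per lane. The fusion should run about 27 kDa higher.
3. Lyse about 50 µl of embryos in cold RIPA with protease and phosphatase inhibitors, then immunoprecipitate GFP.
4. Wash into inhibitor-free lambda buffer with manganese. Split into buffer alone, 400 units of lambda, and lambda plus vanadate and fluoride. Incubate for 30 minutes at 30°C.
5. Blot, block in 5% BSA/TBST and probe overnight at 1:1,000, with anti-GFP on a duplicate. Only active lambda should erase the phospho signal, leaving GFP intact.
6. Preincubate antibody with each peptide at about 1 µg/ml for an hour, then probe matching strips. Only the phosphopeptide should compete.

While the cages settle, dot-blot 1 to 100 ng of both peptides. If both react, preabsorb the antibody with the unphosphorylated one. If embryo signal is weak, try tighter staging and a larger pulldown.

For publication, add a threonine-to-alanine mutant, since phosphatase and competition don't prove which site is recognised. Transfected S2 cells are quicker than making flies.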